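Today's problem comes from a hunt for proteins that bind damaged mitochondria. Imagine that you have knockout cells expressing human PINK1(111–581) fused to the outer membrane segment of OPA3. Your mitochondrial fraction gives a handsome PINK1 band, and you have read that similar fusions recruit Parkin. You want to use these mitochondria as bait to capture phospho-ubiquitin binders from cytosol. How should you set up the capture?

Most of us would take that band as proof of good bait, but it only measures how much kinase is present. Anchored PINK1 can pile up without detectable ubiquitin or Parkin phosphorylation, even after depolarization. Your bait could be blank. Parkin recruitment is no guarantee, since high expression or feedback might amplify very weak activity.

What predicts activity better? Ask whether the protein arrives through the TOM import complex, which the anchor bypasses. Then ask whether it keeps residues 111–135, the predicted helix that packs against the C-terminal extension. Your fusion passes only the second test.

So make your bait with wild type, or put the HSP60 presequence on that same fragment. Give vehicle or 10 µM CCCP for three hours, and confirm depolarization by OPA1 cleavage. Blot separately for PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin. Start the capture only with phospho-ubiquitin-positive mitochondria, using kinase-inactive D384A preparations as background.

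Now, the anchoring evidence is narrow, and laboratories disagree. Put your original fusion on that gel and check for yourselves.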